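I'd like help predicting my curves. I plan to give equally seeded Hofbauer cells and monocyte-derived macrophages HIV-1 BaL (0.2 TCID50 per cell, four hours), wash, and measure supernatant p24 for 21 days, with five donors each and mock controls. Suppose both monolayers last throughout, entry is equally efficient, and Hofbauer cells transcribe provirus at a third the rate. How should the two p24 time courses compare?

If these curves misled you despite healthy mocks, the likeliest hidden step would be infection killing one cell type preferentially, since mocks cannot show that. To mimic even a threefold difference in output, though, about two thirds of the producing cells would have to disappear. Macrophages tolerate HIV-1 comparatively well, and both of your monolayers persist, so this is unlikely. An endpoint count of nuclei would reveal any smaller imbalance.

Inoculum surviving the wash would also escape the mocks. It could make the earliest samples look alike, but it cannot produce a sustained rise, and a post-wash sample will define that baseline.

I would expect both curves to start low and climb over the first week or two, with the Hofbauer curve rising more slowly and staying below the macrophage curve. With other steps equal, Hofbauer p24 should be roughly a third as high once first-round production exceeds background. At 0.2 TCID50 per cell, most cells start uninfected, so lower output also slows spread, and the gap can widen beyond threefold. It may narrow late if the monocyte-derived cultures run out of targets and plateau first. The Hofbauer cultures should still show productive infection above mock, with less total p24 over 21 days.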